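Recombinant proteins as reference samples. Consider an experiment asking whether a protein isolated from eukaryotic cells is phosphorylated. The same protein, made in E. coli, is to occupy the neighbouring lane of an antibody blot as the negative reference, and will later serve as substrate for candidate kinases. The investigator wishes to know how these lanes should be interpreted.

Bacterial origin does not guarantee a negative. Even without a kinase domain, a protein may arrive phosphorylated on serine, threonine and tyrosine, as AtUBP1b does; generality beyond that protein remains unproven. Blot about 5 µg with and without lambda phosphatase, alongside a similarly treated known phosphoprotein. On qualitative blots, AtUBP1b loses only some signal, so examine any remainder by mass spectrometry or Phos-tag before calling a preparation unphosphorylated. In kinase assays, always include the same preparation without kinase, and attribute to the enzyme only what exceeds it.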